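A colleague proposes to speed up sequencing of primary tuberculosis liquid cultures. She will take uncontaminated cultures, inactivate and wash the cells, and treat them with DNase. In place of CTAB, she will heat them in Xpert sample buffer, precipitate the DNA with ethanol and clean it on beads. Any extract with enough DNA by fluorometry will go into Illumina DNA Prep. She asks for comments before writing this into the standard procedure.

The lysis reagent must change. Extracts made with Xpert buffer and heat fail library preparation even at high yield, so her acceptance rule would pass unusable material. Neither precipitation nor CTAB purification rescues them, and the cause is unknown.

Quick lysis itself is workable. If the laboratory already uses GenoLyse for line probe assays, she should substitute it, extend its 95°C incubation to 10 minutes, and retain both the precipitation and the beads. Despite the alkaline lysis, around four-fifths of reads map, much like CTAB. If she is buying from scratch, InstaGene resin with mechanical homogenisation and bead clean-up is preferable. It also sequences well, extracts in under 90 minutes, and wins on time and cost together.

Neither option has much evidence behind it. She should divide a few cultures, one low in yield, between her choice and CTAB, and run a 615 bp pncA PCR. An absent band calls for troubleshooting or another method. A visible band still needs confirming by sequencing. Approve the revised procedure only when mapping and depth per read are comparable to CTAB or better.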